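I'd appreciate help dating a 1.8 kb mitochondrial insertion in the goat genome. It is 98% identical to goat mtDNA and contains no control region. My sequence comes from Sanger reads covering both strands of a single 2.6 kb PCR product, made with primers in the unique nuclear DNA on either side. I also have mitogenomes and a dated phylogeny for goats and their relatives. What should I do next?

You can date it as it stands. High identity is doubtful when an assembler or polisher might have replaced an old insertion's bases with those of mitochondrial reads. Your sequence was read directly from a product primed in the nuclear flanks, so that cannot have happened, and no comparison of assemblies is needed to validate it.

Reconstruct the clade's ancestral mitogenome and find the sites where modern goat differs. With f as the fraction at which your insertion matches modern goat, the age is (1 − f) times the ancestor's age. Report a range, since such estimates are rough.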